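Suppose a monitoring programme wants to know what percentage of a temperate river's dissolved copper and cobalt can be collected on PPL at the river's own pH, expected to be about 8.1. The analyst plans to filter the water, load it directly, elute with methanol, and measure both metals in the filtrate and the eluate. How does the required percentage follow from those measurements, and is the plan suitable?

Let a volume V of filtrate contain a metal at total concentration C. The metal is divided among chemical forms, each making up a share s and being recovered with efficiency r. The amount eluted, including a blank B, is

n = V × C × Σ(s × r) + B.

Rearranging gives the extractable fraction:

F = Σ(s × r) = (n − B)/(V × C).

Both the shares and the efficiencies can depend on pH, so F belongs to the pH of loading. In temperate river water, F at pH 2 is about twice its natural-pH value for copper and four times for cobalt. Direct loading therefore falls short when the goal is to collect as much metal as possible.

Here, though, the requested quantity is F at the river's own pH. Whether acid changes the efficiencies, the shares or both, it would produce a different quantity. The smaller fraction is the correct answer to this question.

The analyst should load the filtrate directly as planned, subtract a blank run at that pH, and report 100 × F for each metal.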